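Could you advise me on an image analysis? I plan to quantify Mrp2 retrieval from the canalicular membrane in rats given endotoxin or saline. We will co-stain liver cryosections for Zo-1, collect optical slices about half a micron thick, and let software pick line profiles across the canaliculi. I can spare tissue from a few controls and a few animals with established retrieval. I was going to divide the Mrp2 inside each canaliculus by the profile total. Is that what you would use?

Try junction/cytoplasm first, and test it on your spare tissue. Keep each image's best 20–30 profiles by Zo-1 peak symmetry and valley depth. Divide Mrp2 at those peaks by nearby cytoplasmic Mrp2, skipping the center.

For Bsep after duct ligation, this separates groups better than your fraction or center ratios, whether or not open lumen is what weakens them. Your transporter and trigger differ, so the order may change. Calculate center/cytoplasm and whole-profile variance from the same profiles, then use whichever of the three best distinguishes established retrieval while keeping the saline animals together.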